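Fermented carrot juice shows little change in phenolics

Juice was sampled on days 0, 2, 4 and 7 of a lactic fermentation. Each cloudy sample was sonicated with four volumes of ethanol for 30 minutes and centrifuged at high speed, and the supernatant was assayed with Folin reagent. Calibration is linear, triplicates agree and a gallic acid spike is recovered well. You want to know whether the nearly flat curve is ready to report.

So far, the curve describes only the supernatant. Reactive material can leave in the pellet despite sonication, and none of your checks would notice. Losses may reach about a third and shift during fermentation, hiding a trend. Substituting a filter at the same stage also discards solids, so change the order.

Prepare fresh extracts from retained juice and resuspend them before pipetting. Complete the Folin reaction with the solids present, then filter through 0.22 μm Nylon 66 and measure immediately at 760 nm. Keep incubation times equal, and process standards and reagent blanks alike. Gallic acid equivalents equal dilution factor × (blank-corrected absorbance − intercept) / slope.

The loss in carrot needs checking. For split extracts from days 0 and 7, find 100 × (1 − supernatant result / react-first result). Keep your original curve if both shortfalls are negligible, and otherwise rerun the series, because one correction factor cannot repair a changing loss. Verify that the membrane leaves standard colour unchanged, and remember that Folin detects nonphenolic reductants too.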